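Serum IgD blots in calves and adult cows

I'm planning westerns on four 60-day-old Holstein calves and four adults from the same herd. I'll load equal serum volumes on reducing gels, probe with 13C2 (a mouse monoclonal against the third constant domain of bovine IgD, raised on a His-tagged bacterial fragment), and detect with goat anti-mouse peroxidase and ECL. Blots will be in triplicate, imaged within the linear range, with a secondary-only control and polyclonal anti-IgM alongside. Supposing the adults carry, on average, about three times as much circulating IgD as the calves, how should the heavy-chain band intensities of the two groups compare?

If these blots gave the wrong ratio despite clean controls, the likeliest hidden step would be recognition of IgD by 13C2. The secondary-only lane tests the conjugate and anti-IgM reports on another protein, so neither shows that 13C2 binds every animal's IgD equally.

An inherited variant could weaken that binding. However, it would have to alter one small epitope and fall unevenly between the groups. Erasing a threefold difference would require the adults to lose about two-thirds of their signal relative to the calves. Allotype does not change with age, and these animals share a breed and herd. Chance imbalance is possible with four per group, but nothing here suggests such a variant exists.

Serum IgD is also glycosylated, unlike the bacterial immunogen. Glycans could mask the epitope or broaden the band, but would bias the ratio only if they differed substantially with age at that site. Reduction and denaturation otherwise favour an antibody raised against a bacterial fragment.

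The adult heavy-chain bands should therefore average about three times the calves' background-subtracted intensity, provided the calf bands are measurable. Individuals may overlap. The whole band should be integrated and compared per serum volume, without normalising to IgM, which itself varies with age.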